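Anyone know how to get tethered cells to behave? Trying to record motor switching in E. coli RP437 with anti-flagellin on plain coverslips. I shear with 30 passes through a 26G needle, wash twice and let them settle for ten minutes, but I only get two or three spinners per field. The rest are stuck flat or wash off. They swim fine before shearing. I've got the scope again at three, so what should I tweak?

I'd change the antibody concentration first, since too much pins cells flat and too little lets them wash away. Before three, set up tape tunnel slides with your current dilution, one threefold stronger, and ones threefold and tenfold weaker. Compare them on any phase microscope.

Clean the coverslips with ethanol and water, or ethanolic KOH if you have it. Coat with antibody for 15 minutes, rinse, and block with about 1 mg/ml BSA for five minutes to reduce body sticking. Add cells and leave them coverslip down in a humid box for 20 to 30 minutes, then gently wick through a few chamber volumes of buffer.

Use cells grown in tryptone broth at 30°C to an OD600 of about 0.5, washed into 10 mM potassium phosphate, 0.1 mM EDTA, 10 mM lactate and 1 µM methionine, pH 7. Add a third wash after shearing, because loose filament fragments soak up antibody.

Check a drop straight after shearing, too. If many cells still swim, give them another 20 to 30 passes, as long or multiple stubs anchor cells at several points. If the slides are simply sparse, concentrate the cells threefold.

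Even good preparations have plenty of stuck cells, so if time runs out, record your two or three per field, choosing ones that turn smoothly through full circles.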